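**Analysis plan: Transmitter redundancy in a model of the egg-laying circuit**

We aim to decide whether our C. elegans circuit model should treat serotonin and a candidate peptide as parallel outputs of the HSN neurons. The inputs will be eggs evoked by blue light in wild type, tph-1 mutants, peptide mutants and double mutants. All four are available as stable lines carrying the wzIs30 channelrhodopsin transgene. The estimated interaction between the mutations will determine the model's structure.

**Eligible animals.** Only wzIs30 heterozygotes will contribute. Homozygosity causes occasional HSN maldevelopment, and susceptibility may vary between backgrounds. Extra damage in the double mutant could resemble transmitter redundancy and put a false pathway into the model, even with every line matched for transgene dose.

**Production.** For each background, we will genotype one parent strain homozygous for wzIs30 and one without it. All eight will be homozygous for lite-1(ce314) and lin-15(n765ts). Transgenic males will be mated to their nontransgenic counterparts, and YFP will identify cross-progeny hermaphrodites at late L4. Each replicate will start from new matings, because self-fertilization regenerates homozygotes.

**Measurements.** After 24 hours with or without all-trans retinal, about 20 animals per group will receive 60 seconds of blue light. We will report egg number, time to first egg and the proportion of nonresponders.

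**Anatomical requirement.** We will score HSN cell bodies, processes and vulval synapses by YFP in all four genotypes and any rescue lines. If a genotype remains abnormal, its deficit will not enter the model as a pure loss of signaling.

**Exclusions.** We will not discard worms for egg bloating. The mutations can themselves cause retention, so that filter could bias the comparison.

**Estimation.** Using mean counts from retinal-fed animals, we will calculate the following with a confidence interval:

Interaction = (tph-1 − double mutant) − (wild type − peptide mutant).

A positive value means that losing the peptide costs more eggs when serotonin is absent. With normal HSNs, this will support redundancy. An unaffected single mutant will not rule out a contribution, since the other transmitter may compensate.

**Uncertainty.** Transgene damage is documented only qualitatively, and its effect on counts is unknown, so we will attempt no numerical correction. We will gauge it in our backgrounds by comparing morphology and baseline egg retention between homozygotes and heterozygotes.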